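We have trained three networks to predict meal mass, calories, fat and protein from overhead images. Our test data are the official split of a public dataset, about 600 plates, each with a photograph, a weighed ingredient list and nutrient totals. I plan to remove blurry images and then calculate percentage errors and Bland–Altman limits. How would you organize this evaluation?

Totals like these are made by multiplying recorded ingredient weights by composition values and adding the results. One mistyped weight therefore spoils every nutrient that ingredient supplies. Because the standard deviation depends on squared deviations, gross mistakes in under 1% of plates can widen your limits severalfold, even tenfold. Spend your time on labels first, as discarding poor test images is likely to gain little.

1. Before viewing predictions, summarize each target's quartiles, SD and extremes by split, looking for impossible servings.
2. Check ingredients against customary portions, and their sums against stated totals.
3. Examine photographs of suspect plates. Amend weights only on independent evidence, then rebuild all totals. Retain real large meals, omit unrepairable ones from the corrected copy, and document each decision.
4. Evaluate each network on both label sets. With d as predicted minus reference, percentage error is 100 × mean(|d|) / mean(reference), using each set's own mean. The limits are mean(d) ± 1.96 × SD(d).
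5. Publish both, stating how many plates were amended or omitted.

Afterwards, inspect plates that all three networks miss, but never delete one for its residual alone.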